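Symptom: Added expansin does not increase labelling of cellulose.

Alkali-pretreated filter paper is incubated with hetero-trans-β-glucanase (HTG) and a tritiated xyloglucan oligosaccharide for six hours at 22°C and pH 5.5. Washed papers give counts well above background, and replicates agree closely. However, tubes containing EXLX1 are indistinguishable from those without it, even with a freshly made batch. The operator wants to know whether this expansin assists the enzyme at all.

Likely cause: Every tube was run at pH 5.5, which is HTG's own optimum. Functional EXLX1 may add almost nothing there, yet stimulate grafting clearly near 4.5 and moderately between 6 and 6.8. Replacing the batch does not address this.

Remedy: Set up reactions at 4.5, 5.5, 6.0 and 6.8, giving each value at least three tubes with expansin and three with its storage buffer. Confirm the pH in larger mock mixtures, because protein stocks can shift it. Choose an enzyme dose and incubation time that keep incorporation linear throughout the range. Subtract counts obtained with inactivated HTG, then tabulate the fold change and the absolute gain in rate at each pH. Fold change alone flatters conditions with little baseline activity.

Confirmation: Where a response appears, check that it grows with expansin dose, requires HTG, survives excess bovine serum albumin and disappears when soluble xyloglucan replaces the paper.

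Limits: This behaviour is known only from limited in-vitro work with unpurified proteins. Let your own series identify the responsive pH.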